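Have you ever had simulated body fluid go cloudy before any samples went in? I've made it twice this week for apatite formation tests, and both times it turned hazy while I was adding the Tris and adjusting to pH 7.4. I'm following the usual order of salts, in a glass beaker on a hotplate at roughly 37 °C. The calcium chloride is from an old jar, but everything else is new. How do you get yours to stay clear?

Haze at that stage is almost certainly calcium phosphate, most likely precipitated by a local pH spike as the Tris goes in. SBF is already supersaturated, so a brief overshoot is enough. Discard both batches, because they will have lost calcium and phosphate and can seed false positives.

I'd change these things, in order of importance:

- Add the Tris slowly. For a litre of Kokubo SBF, you should have about 900 mL at pH 2.0 ± 1.0 beforehand, with the 39 mL of 1 M HCl already in. Add small portions, letting each dissolve and the reading settle. On reaching 7.45, alternate HCl and Tris to stay between 7.42 and 7.45 until all the Tris is in, then adjust to 7.40 at 36.5 °C.
- Switch to a new, unscratched plastic beaker, since glass and scratches encourage nucleation.
- Use a water bath at 36.5 °C with steady stirring, because a hotplate can make the bottom much warmer than the bulk.
- Replace the calcium chloride if you can, and check which form you have. You need 0.292 g/L anhydrous or about 0.387 g/L dihydrate. An old jar has usually absorbed water, which lowers the calcium, so it is more likely to spoil your concentration than cause the haze.

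Before the next batch, calibrate the pH meter with fresh buffers at working temperature, since a slow or low-reading electrode makes you overshoot unknowingly. Also dissolve a little of the calcium chloride in deionized water, and discard the jar if that is cloudy. If haze returns despite good pH control, try fresh water and HCl, and add the Tris dropwise as a solution.

Once it is clear, cool it to 20 °C, make up to volume, refrigerate it in plastic and use it within 30 days. Incubate a bottle without samples alongside your tests to show that the fluid isn't precipitating by itself.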